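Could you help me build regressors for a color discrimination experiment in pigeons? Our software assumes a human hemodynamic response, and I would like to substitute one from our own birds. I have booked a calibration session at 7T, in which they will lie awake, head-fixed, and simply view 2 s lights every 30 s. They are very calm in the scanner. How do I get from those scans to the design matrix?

Change the calibration first. Calm pigeons drift off when lights mean nothing, and a kernel fitted to a feeble response would compromise every regressor.

Obtain approval to take water away the night before, returning it afterward. Pair each light with a free 0.2 ml drink, available for 1 s. Provided the pedestal is rigid and the lower jaw unobstructed, image quality should hold. Track drinking with a piezoelectric jaw sensor, and investigate pauses for sleep or satiety. This advice comes from practice, so see whether your responses weaken when drinking does.

Reward recruits widespread areas, so use only the entopallium, localized from your first run. Detrend the other runs, convert trials to percent change from the preceding 2 s, and average. Fit the stimulus boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g is the gamma density with shape α and rate β. Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the undershoot from pilot data.

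Convolve your discrimination events with that kernel. It describes a rewarded light, and should peak roughly 2 s before the human default.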